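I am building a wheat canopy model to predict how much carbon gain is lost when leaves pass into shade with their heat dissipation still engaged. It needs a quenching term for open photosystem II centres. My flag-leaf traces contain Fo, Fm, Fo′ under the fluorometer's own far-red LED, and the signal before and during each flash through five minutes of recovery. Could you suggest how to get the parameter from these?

Your model could understate the loss, because onboard far-red can strengthen the measuring beam, inflating Fo′ and concealing quenching. Toggle that LED over an inert fluorescent standard at your settings, then divide far-red readings by the on/off signal ratio.

After removing photosystem I background throughout (try values around 30% of Fo), your parameter is (Fo/Fo′ − 1) × Fm/Fo.

Before using it, regress Fm/F′ − 1 on Fm/Fm′ − 1 for each leaf, taking F′ immediately before each flash with centres reopened. These almost simultaneous pairs give a slope that should match your parameter divided by Fm/Fm′ − 1.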